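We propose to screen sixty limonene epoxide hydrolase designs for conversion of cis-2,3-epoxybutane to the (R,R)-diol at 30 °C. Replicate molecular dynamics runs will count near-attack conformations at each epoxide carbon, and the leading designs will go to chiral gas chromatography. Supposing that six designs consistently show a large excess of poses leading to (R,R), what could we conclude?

The proposal infers a product from the poses that precede reaction, so I considered whether something later could overturn the ranking. That requires a demand which the early measurement cannot sense. With bulky or conjugating groups on the reacting carbons, such as phenyl rings, counts can do no better than chance, apparently because the decisive crowding and orbital alignment develop only in the transition state. Those substrates call for quantum chemical comparison of both transition states.

Here, however, each carbon carries only a methyl group and a hydrogen. This is a small aliphatic epoxide, the class for which counting is a useful screen. The authors could reasonably conclude that the six are their best candidates for (R,R) selectivity. I recommend running the counts as written and taking those designs forward to the planned chromatography.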